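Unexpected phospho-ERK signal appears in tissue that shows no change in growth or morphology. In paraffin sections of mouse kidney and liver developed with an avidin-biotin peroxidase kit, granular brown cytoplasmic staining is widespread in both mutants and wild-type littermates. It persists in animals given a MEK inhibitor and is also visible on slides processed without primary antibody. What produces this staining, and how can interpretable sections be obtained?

The staining is almost certainly endogenous biotin. Kidney tubules and hepatocytes are rich in biotin-containing mitochondrial carboxylases, which bind the avidin-biotin complex directly and give a granular cytoplasmic pattern, especially after heat retrieval. Its presence without primary antibody shows that it is not evidence of ERK activation.

Two other sources can contribute. Residual peroxidase activity is typically strongest in red cells and is quenched by 3% hydrogen peroxide for 10 to 15 minutes. An anti-mouse secondary also binds endogenous immunoglobulin, mainly in vessels and interstitium, which a rabbit primary with anti-rabbit detection avoids. To distinguish these, take three sections through the usual retrieval and quench, omit the primary, and apply DAB alone, complex plus DAB, or secondary plus complex plus DAB. Staining that first appears on the first slide indicates peroxidase, on the second biotin, and on the third secondary binding.

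The best remedy is a biotin-free anti-rabbit HRP polymer with a rabbit monoclonal against phospho-ERK. Retrieve as the datasheet recommends, quench, block in 5% normal goat serum, and titrate the primary overnight at 4 °C, starting around 1:200 to 1:400. If the existing kit must be used, apply avidin and then biotin for 15 minutes each after retrieval, washing between them, although blocking can be incomplete in these organs.

Existing blocks can be recut, provided the tissue was fixed promptly. Phospho-ERK changes within minutes of death, so new samples should go straight into neutral buffered formalin as 3 mm slices for about 24 hours. Signal confined to the tissue edge suggests slow fixation.

An interpretable run has a blank no-primary slide, nuclear and cytoplasmic signal in a known positive tissue, and clearly reduced staining in animals collected a few hours after MEK inhibitor dosing. Some genuine signal is normal in wild types, for example in collecting ducts. If background persists, compare genotypes by immunoblotting snap-frozen tissue for phospho-ERK and total ERK.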